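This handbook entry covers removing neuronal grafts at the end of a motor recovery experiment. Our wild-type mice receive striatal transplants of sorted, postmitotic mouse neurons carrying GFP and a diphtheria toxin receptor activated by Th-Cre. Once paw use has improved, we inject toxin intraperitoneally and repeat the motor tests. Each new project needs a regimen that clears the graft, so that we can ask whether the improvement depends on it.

1. Increase the dose across small groups, within approved limits, until the graft is cleared. Ordinary escalation is appropriate because only the transplanted neurons carry the receptor. When an animal inherits a marker-driven receptor, peripheral cells sharing that marker may die before the brain target, which calls for an organ-wide expression screen and early, low-dose sampling. Our hosts are wild type, so their own Th-expressing cells have no added sensitivity and that survey is unnecessary.

2. Count surviving GFP-positive neurons in serial sections at the intended testing time. A remnant of the graft could sustain the motor benefit.

3. Give the same regimen to mice with receptor-negative grafts, and follow weight and movement. Mice are relatively resistant to the toxin, but excessive doses can still make them ill.

4. Adopt the lowest well-tolerated dose that clears the graft, and recheck it with each lot because potency varies.

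5. Compare paw use before and after treatment, including vehicle-injected graft recipients. Loss of improvement confined to the ablated group supports the conclusion that recovery depended on the graft.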